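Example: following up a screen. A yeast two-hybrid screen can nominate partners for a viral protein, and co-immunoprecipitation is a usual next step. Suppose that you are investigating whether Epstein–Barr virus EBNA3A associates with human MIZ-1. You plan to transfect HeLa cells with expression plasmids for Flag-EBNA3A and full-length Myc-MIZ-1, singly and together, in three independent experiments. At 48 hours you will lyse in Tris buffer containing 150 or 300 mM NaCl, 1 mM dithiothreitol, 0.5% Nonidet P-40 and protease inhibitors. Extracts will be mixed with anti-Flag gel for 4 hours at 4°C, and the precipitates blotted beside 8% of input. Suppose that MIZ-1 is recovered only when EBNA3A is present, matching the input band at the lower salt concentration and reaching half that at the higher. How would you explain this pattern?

Your blot reports how much MIZ-1 remains on the anti-Flag gel after washing. A band equal to the 8% input means roughly 8% recovery at 150 mM NaCl, and half that means roughly 4% at 300 mM, assuming a linear exposure and that the whole precipitate was loaded. Both are respectable yields for a co-immunoprecipitation.

MIZ-1 could give that signal by sticking to the gel or antibody, or by sedimenting as aggregates. If that were the explanation, though, it should also appear when MIZ-1 is transfected alone, and it does not. Cotransfection would have to raise MIZ-1 levels greatly to make that control misleading, which your input lanes would reveal. Without an association, you would expect similar background with and without EBNA3A.

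The pull-down also responds to indirect links, such as another protein or chromatin bridging these two nuclear proteins. Persistence at 300 mM salt argues somewhat against loose, nonspecific bridging, without excluding a shared partner. That matters for a claim of direct binding, but much less for your question about association.

Overexpression can favour complexes that are scarce at natural concentrations, so the yield cannot tell you how much complex exists in infected B cells. It would have to create the association outright to overturn the reading, however, and several percent recovery at raised salt, together with a two-hybrid nomination if that is how you chose MIZ-1, makes simple stickiness the less likely explanation.

I would read the pattern as EBNA3A associating with MIZ-1 in these extracts, in a complex that is partly salt-sensitive but survives fairly stringent conditions. The halving most likely reflects weakened electrostatic contacts, provided similar amounts of Flag-EBNA3A come down at both concentrations. Co-immunoprecipitating the endogenous proteins from a lymphoblastoid line would be the natural next step to extend the finding to infected cells.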